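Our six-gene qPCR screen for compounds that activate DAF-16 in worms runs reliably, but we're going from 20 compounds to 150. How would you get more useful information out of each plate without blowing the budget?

I'd screen in two stages. First run just your two most responsive targets and one validated reference, using two independent worm cultures per compound and dropping technical replicates. That's six wells each, so a 96-well plate holds 13 compounds plus four vehicle and two positive control samples, and all 150 fit on 12 plates.

Consider making one of the two a DAF-16-repressed gene such as dod-24, which falls in daf-10 sensory mutants while sod-3 stays flat. Compounds may not behave that way, so try it on your existing cDNA first.

Retest the best 15 to 20 with all six genes, three doses and three biological replicates, then check the best dose in a daf-16 null to establish dependence, since these genes have other regulators. Note growth and sickness at harvest, since toxicity can activate DAF-16 too.

If RNA preparation is the main cost, use direct worm lysates after checking them against your current method, or prescreen with a sod-3::GFP reporter, accepting that you may miss weak or selective activators.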